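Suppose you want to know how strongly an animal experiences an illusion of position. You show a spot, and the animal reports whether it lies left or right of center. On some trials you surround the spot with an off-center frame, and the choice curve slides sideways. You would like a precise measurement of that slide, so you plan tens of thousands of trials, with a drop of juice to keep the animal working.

Now, which answers get the juice? Pay for true position, and you are giving lessons in cancelling the illusion. You might propose paying at random on the doubtful trials, or always, or never. But look at the trials left over. Their errors pile up on one side, so shifting the criterion still pays, and over weeks your effect fades.

The remedy is to put the dividing line where the animal perceives center. Mix in frameless trials, and fit all the curves together as cumulative Gaussians with lapses. Write each midpoint as P_c + D. P_c is that frame's perceptual shift, zero without a frame, and D is a decision bias shared throughout. Start from informative priors and update after each response. Reward "right" beyond the current estimate of P_c, and "left" short of it. Keep D out, because mere preference should cost juice.

Remember that this assumes frameless perception is unbiased, and that direct evidence remains modest. Try it on simulated learners whose illusion you know, and monitor your real estimates for decline.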